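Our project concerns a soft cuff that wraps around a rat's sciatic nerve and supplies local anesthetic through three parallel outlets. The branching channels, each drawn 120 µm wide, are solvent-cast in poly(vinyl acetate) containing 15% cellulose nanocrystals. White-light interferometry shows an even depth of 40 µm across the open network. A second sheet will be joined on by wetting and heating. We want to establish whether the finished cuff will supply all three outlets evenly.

Uniformity will be assessed in sealed cuffs. The interferometer describes the network before soaking and bonding, which can leave an unpressed channel with just a quarter to a half of its cast depth. Two changes come ahead of any analysis: pressing on the mold and narrowing the branches.

Design. Every channel, including the feed, will be redrawn at about 50 µm wide. Once wet, the material has a modulus of only around 5 MPa, and adhesion can hold a broad roof shut whether or not it was pressed. That width has little long-term evidence behind it and may need adjusting for our depth, cover thickness and curvature.

Fabrication. The dimethylformamide dispersion will dry on ridged PDMS for one week under vacuum at 60 °C. Film and mold will then go into the press together, between PTFE sheets, for one hour at 90 °C. The cover will get the same treatment on its flat slab. As there is no established pressure, trial pieces will identify the lowest that carries the channels through bonding. We will not substitute embossing of a flat sheet, which barely takes the pattern.

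Sealing. After cooling, we will demold, easing any brittle film with water droplets and redrying it for 30 minutes under vacuum at 60 °C. The layers will spend a night in deionized water at 20 °C before alignment and 15 minutes of bonding at 50 °C.

Analysis. Sections of sacrificed cuffs will give each branch's height h and width w. Its resistance is approximately 12μL/[wh³(1 − 0.63h/w)], where μ is viscosity and L is length. Branches sharing a pressure drop divide the flow in inverse proportion to resistance. Because deformed sections make this approximate, we will also collect fluid from each outlet with the cuff curled.

Acceptance. Each submerged cuff must release injected air at all three outlets and nowhere else. Flow will be checked again after implantation.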